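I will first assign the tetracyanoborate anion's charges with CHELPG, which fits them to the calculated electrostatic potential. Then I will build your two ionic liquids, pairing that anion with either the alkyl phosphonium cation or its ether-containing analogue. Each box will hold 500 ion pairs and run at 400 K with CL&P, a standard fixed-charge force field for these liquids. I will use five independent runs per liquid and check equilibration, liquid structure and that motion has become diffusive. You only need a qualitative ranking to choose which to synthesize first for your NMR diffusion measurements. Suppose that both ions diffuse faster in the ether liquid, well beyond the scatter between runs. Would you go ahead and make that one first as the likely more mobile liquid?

Boron sits buried inside four cyano groups, so CHELPG will constrain its charge poorly. However, that happens precisely because shifting charge between boron and the carbons barely changes the potential outside, which is what neighboring ions feel. The total stays at minus one, tetrahedral symmetry leaves no dipole, and both liquids use the same anion. Any remaining error should move both sets of diffusion coefficients in the same direction, with little effect on their order.

Fixed charges also omit polarization, often making ionic liquids several times too sluggish. That would matter for absolute values, but these two share a charged core and differ only in a side chain, so much of the bias should cancel. Ether chains are generally more flexible and can curl back to screen the cation, weakening its hold on anions. Faster movement of both ions would thus be chemically reasonable.

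For box size, 500 pairs at roughly half a cubic nanometer each gives a width of about 6 nm. Periodic boundaries slow diffusion by roughly 2.8 times the ion's radius divided by that width, or about 15% for a 0.3 nm radius. The boxes are nearly the same size, leaving a differential error of a few percent at most. Five independent runs with confirmed diffusive motion take care of sampling.

The NMR measurements may be made well below 400 K. Cooling to 300 K changes the diffusion ratio by about 10% for each kJ/mol of difference in activation energy. Erasing an illustrative 1.5-fold advantage would require the ether liquid's barrier to be about 4 kJ/mol higher, whereas the more fluid of two close analogues usually has the similar or lower barrier. Cooling is more likely to preserve or widen the gap.

Yes, we can be reasonably confident in the ranking for choosing the order of synthesis, and should go ahead and make the ether liquid first.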